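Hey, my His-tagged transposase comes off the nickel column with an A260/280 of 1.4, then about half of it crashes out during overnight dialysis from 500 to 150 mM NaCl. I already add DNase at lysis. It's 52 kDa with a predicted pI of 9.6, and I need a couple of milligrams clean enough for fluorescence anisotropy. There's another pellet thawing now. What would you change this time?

I'd strip the nucleic acid with high salt, add a heparin column and skip the dialysis to 150 mM. Clean protein reads about 0.6, so yours carries nucleic acid, either RNA or protected DNA, and such complexes often precipitate as the salt falls.

Lyse this pellet in 25 mM HEPES pH 7.5, 1 M NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP, and sonicate well. Leave out the DNase, which works poorly in that salt and could carry over to degrade your probe. Wash the nickel column with 20 volumes of lysis buffer, including a few at 2 M NaCl, then elute in 500 mM NaCl with 300 mM imidazole.

Dilute to about 300 mM NaCl just before loading onto heparin, testing a drop for cloudiness first, and elute with a gradient to 1.5 M. Pool fractions with ratios below 0.7. Gel filter in 500 mM NaCl with 10% glycerol, then flash-freeze aliquots.

If the ratio stays high, add neutralised polyethyleneimine to about 0.1% to the next cleared lysate at 1 M salt, spin, and recover the protein with ammonium sulfate before nickel. Save half of today's lysate for that.

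Anisotropy usually needs submicromolar protein, which often tolerates 150 mM salt, so dilute just before measuring and keep the salt constant across the titration. If it still aggregates, try potassium glutamate or an MBP fusion.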